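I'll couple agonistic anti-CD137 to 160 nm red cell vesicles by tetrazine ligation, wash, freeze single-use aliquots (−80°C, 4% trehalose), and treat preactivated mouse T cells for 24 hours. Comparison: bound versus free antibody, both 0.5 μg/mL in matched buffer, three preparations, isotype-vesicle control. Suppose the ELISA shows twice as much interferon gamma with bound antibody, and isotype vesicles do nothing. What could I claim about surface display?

I first wonder what freezing does to these vesicles. Rupture or antibody damage would mostly reduce activity, so neither readily explains a gain. Clumping could increase CD137 crosslinking, but it would have to be extensive to account for a doubling, and that seems unlikely after one thaw in trehalose. Comparing particle size before and after freezing would check this cheaply.

Next I consider the other ingredients. Trehalose is matched, while the membrane, residual haemoglobin and ligation groups are present in the inactive isotype vesicles. They could conceivably help only when CD137 is engaged, but I have no particular reason to expect a large effect, whereas receptor clustering is a well-established requirement for strong CD137 signalling.

Washing removes uncoupled antibody, so my 0.5 μg/mL should refer to what remains bound. Calculating it from the input would overstate the bound dose and make the advantage look smaller.

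I could therefore claim that displaying this antibody on red cell vesicles roughly doubles interferon gamma output from preactivated mouse T cells compared with free antibody, at this dose and 24 hours, using frozen preparations. Multivalent clustering is the likeliest explanation. I could not claim twofold potency without dose-response curves, or superiority over other ways of crosslinking the antibody.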